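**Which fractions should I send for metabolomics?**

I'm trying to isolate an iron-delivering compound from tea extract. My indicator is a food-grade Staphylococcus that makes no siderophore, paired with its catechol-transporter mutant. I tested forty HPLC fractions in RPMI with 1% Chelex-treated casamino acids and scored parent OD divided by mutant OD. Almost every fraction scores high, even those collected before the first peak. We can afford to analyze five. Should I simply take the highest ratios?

**Accepted answer**

Hold on to your samples, because those ratios may be measuring your medium. Commercial casamino acids can include catechol-like substances that ferry iron into the parent but cannot feed the mutant. Even an empty fraction would then score high. Chelex targets metals, so it may leave the carriers behind to pick up trace iron.

Nobody has pinned down the active substance or which suppliers have it, so test yours. Leave out the tea and grow washed cells with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement opens a gap and iron closes it, suspect a background carrier. Check that complementing the mutant also restores growth.

Next, drop the hydrolysate, substituting purified amino acids if growth is inadequate even with iron. You want both strains poor without ligand, both healthy with iron, and only the parent rescued by a known catechol.

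Rerun the fractions and calculate each strain's OD with fraction minus OD with solvent, using matched blanks because tea is colored. Submit up to five with the largest parent gains that fall in the mutant and recover on complementation.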